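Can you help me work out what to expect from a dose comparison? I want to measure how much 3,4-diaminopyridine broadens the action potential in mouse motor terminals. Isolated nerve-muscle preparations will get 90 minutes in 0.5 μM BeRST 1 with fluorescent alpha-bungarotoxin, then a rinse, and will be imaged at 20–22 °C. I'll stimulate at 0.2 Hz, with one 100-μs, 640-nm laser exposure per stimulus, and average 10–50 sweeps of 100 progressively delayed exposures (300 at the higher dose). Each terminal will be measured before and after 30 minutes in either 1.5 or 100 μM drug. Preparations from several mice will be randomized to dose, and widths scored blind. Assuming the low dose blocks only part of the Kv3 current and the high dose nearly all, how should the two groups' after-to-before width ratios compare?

Kv3 current is a major route of repolarization in these terminals, so blocking more of it should broaden the spike further. The question is whether the recording itself could rival that difference.

Photodamage is unlikely to. Your 1,000–5,000 exposures total only 0.1–0.5 seconds of light per measurement, or up to 1.5 seconds at the higher dose, with five seconds between flashes. That interval also leaves little scope for activity-dependent broadening.

Elapsed time deserves more attention. A 100-point sweep takes about 8 minutes and a 300-point sweep takes 25, so ten sweeps need 1.4 versus 4.2 hours, and fifty need 7 versus 21. The longest runs risk rundown. Over a few hours in oxygenated saline at room temperature, though, I would roughly expect width drift of 10–20% at most, whereas near-complete block could plausibly double the width or more. Drift could bias the ratios but is unlikely to create or reverse their separation.

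Expect both ratios to exceed one, with the 100 μM ratio clearly larger. As rough guesses, think 1.2–1.5 at the low dose and two or more at the high dose. Stay near ten sweeps for the 300-point recordings, and compare early with late sweeps or add time-matched vehicle preparations to quantify drift.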